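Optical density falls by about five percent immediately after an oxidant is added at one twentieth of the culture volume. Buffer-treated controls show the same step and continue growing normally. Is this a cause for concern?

No, that is just dilution. Adding one twentieth of the culture volume leaves the cells at 20/21 of their previous concentration, a fall of 4.8%, so an OD of 0.50 should become about 0.476. The identical step in your buffer controls confirms it, and their normal growth shows that the addition itself is harmless.

Carry on as you are, using the first reading after addition as time zero and comparing treated cultures with the buffer controls. If you want a continuous curve for a figure, subtract the medium blank and divide the readings taken before addition by 1.05. For a dose series, keep the added volume constant by making up the difference with buffer, so that every culture takes the same step.

Any effect of the oxidant will show up as a later separation from the control, such as a pause, slower growth or a continuing fall in OD.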